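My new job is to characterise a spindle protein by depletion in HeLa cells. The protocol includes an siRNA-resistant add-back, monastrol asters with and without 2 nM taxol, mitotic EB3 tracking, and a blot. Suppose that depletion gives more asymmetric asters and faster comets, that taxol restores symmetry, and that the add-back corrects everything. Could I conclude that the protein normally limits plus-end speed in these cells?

Off-target effects would be the first objection, but the add-back answers it. More interesting is the resemblance to arguing from a defect's appearance to its direction, which fails when opposite changes look the same. Rescued asymmetry can follow the loss of an assembly promoter, for reasons unknown. Labs differ on this, so I should check what my claim would rest on.

The mistake requires aster shape to stand in for an unmeasured speed. My protocol measures that speed in mitotic cells, and faster comets after depletion would give the direction by themselves.

So yes, I could conclude that the protein limits plus-end speed in these cells, whether directly or indirectly. I will run the protocol as written, lead with the comet speeds, and present the asters as supporting evidence.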